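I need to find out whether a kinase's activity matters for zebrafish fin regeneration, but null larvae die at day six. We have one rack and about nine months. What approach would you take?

I would make an analogue-sensitive version of the kinase, so fish develop with it active and you inhibit it only after amputation. With one rack, transgenic rescue of your null is a safer bet than a precise knock-in.

1. Spend the first month testing glycine and alanine gatekeeper mutants in cells for activity and inhibition by 1-NA-PP1 or 1-NM-PP1, since some kinases tolerate neither mutation.

2. Inject a Tol2 construct, ideally using the native promoter and a fluorescent marker, into embryos from null carriers.

3. Around month four or five, cross carrier founders to heterozygotes. Survival of transgenic nulls beyond day six demonstrates rescue. Keep two independent lines.

4. Around month eight, amputate half the caudal fin and measure regrowth at three and seven days. Compare rescued nulls and wild-type siblings, each with drug and vehicle, using about ten fish per group. Pilot 1 to 10 µM inhibitor beforehand, refresh daily, and confirm that substrate phosphorylation falls.

The schedule has little slack, so start larval fin fold assays now. Amputate at two days and score at five, comparing nulls given wild-type or kinase-dead mRNA, bearing in mind that the mRNA fades and sick larvae regenerate poorly. Use two different inactive substitutions, since one that also binds ATP poorly can lose non-catalytic functions. Not every kinase behaves this way, so check their ATP binding if your conclusion rests on failed rescue.

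If a selective inhibitor already exists, try it on adults first. If the gatekeeper mutants fail, use heat-shock-inducible kinase-dead expression, though dominant-negative effects are less specific.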